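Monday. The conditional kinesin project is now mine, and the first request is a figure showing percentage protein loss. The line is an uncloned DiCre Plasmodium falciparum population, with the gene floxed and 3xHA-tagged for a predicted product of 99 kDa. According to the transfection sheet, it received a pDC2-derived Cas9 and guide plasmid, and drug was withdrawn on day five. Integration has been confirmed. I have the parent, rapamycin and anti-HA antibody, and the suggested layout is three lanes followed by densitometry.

A 99 kDa HA-tagged product in a pDC2-edited line is an awkward combination. These vectors commonly put 3xHA on Cas9, and withdrawing drug does not guarantee that expression ends. I could see Cas9 at about 168 kDa plus a probable breakdown product at about 95 kDa. The parent has neither, so three lanes would make both look specific. If that product merged with an equally bright kinesin band, I would report half the protein remaining after a perfect knockout.

Here is my order of work.

First, I will look for epitope tags on the plasmid map. If Cas9 has no HA, three lanes will do.

Second, assuming it has HA, I will find a line expressing the same Cas9 with nothing else HA-tagged, perhaps one edited at an unrelated locus. This fourth lane matters most. It must show the 168 kDa band, or its lack of fragments tells me nothing.

Third, I will split synchronised kinesin parasites between DMSO and rapamycin, verify excision by PCR, and harvest all four samples at the same stage.

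Fourth, I will run the gel far enough to resolve a few kilodaltons, since the kinesin may sit just above the fragment, and keep the image uncropped.

Fifth, I will call a band kinesin only if both controls lack it and it disappears on excision. Anything shared with the Cas9 lane and unaffected by rapamycin stays out of the densitometry. A 168 kDa band in my line is a warning, though kinesin may be there too.

Sixth, I will probe with anti-Cas9 and test for retained plasmid by PCR. The fragment's identity is inferred from limited evidence, and I do not know how often Cas9 persists, particularly after cloning. The antibody could also miss a fragment lacking its epitope.

Finally, if the bands will not separate, I will get a kinesin antibody, change the tag or isolate a clone verified as Cas9-free before quoting any percentage.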